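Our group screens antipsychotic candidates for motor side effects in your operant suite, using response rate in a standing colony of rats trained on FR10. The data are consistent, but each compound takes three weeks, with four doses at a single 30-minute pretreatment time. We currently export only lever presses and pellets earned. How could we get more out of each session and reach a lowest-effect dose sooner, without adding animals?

The biggest saving would come from cumulative dosing, which gives you a whole dose-response curve in one session. I'd pair it with timestamped data and an activity measure, then confirm the threshold with single doses.

1. Train the colony on five cycles, each with a timeout followed by five minutes of FR10. A 25-minute timeout keeps you near your current pretreatment time. Cap pellets at about 20 per cycle to limit satiety, and allow a few weeks, once, for rates to stabilise.

2. Inject at the start of each timeout, giving vehicle first and then raising the cumulative dose in half-log steps. For totals of 0.1, 0.3, 1 and 3 mg/kg, inject 0.1, 0.2, 0.7 and 2. Include an all-vehicle session to measure drift.

3. Export the time of every press, pellet and magazine entry, plus lever releases if available. Calculate run rate, post-reinforcement pause, collection latency and press duration. Slower runs and longer presses suggest motor impairment, whereas longer pauses alone are more suggestive of motivation or sedation. Check your old raw files first, as they may already hold timestamps.

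4. Record spontaneous activity too, as beam breaks per minute away from the lever and magazine, or by video. Well-trained pressing and pellet collection can withstand dopamine blockade that already reduces other movement, so FR10 alone may put the lowest-effect dose too high. Activity isn't always the first to fall, so check both for each compound against the matching vehicle cycles.

5. Define the effect in advance for each measure, for example a 20% fall from each rat's vehicle rate, and estimate that dose from the fitted curve with a confidence interval. This depends less on dose spacing than the lowest significant dose does.

6. Confirm with single doses on either side of the lowest estimate. At two drug days a week, that makes about a week and a half per compound, washout permitting.

Validate the procedure with haloperidol or a compound you've already screened, since cumulative and single dosing can give different potencies.

Cumulative dosing suits compounds that act quickly and last through the session. For slow-onset or rapidly cleared ones, keep single doses, start in the middle of the range and step up or down according to the result. Short response periods at 15, 30, 60 and 120 minutes will also catch peaks that your single time point misses.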